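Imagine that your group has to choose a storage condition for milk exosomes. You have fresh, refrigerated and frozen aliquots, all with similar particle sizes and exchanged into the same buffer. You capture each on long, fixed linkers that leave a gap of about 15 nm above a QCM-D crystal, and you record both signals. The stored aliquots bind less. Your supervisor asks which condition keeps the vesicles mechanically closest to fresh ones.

First remove the effect of loading by calculating a = ΔD/|Δf|^0.85 along each binding curve, zeroed just before capture. Check that it stays flat once you are above the noise, then take its geometric mean over a range all the aliquots share. Favor the condition closest to fresh across replicates.

Why that power? Frequency counts tethered vesicles proportionally, but their flow fields overlap, so dissipation grows more slowly. Halve the binding and the ordinary ratio rises about 10%, which you might mistake for storage damage. Extrapolating, as you would for directly adsorbed particles, won't rescue you, because there is no plateau within reach.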